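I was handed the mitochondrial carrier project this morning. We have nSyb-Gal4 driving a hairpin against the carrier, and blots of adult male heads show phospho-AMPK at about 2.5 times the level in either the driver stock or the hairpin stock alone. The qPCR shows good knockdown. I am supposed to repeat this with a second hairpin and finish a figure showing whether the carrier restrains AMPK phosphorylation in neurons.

If I rushed this figure, I would credit the carrier with a rise that hairpin expression alone might produce. Driving a hairpin in neurons can roughly double or triple head phospho-AMPK even when it has no fly target, and neither parental stock expresses one. The qPCR only tells me that the transcript fell. A second hairpin could simply repeat the artifact.

So the cross I need most is nSyb-Gal4 to a luciferase hairpin, matched for background, vector, hairpin type and insertion site. An empty landing site won't do. I'll also drive two or three hairpins against genes unrelated to AMPK, keep the parental controls, and rear everything together. Each gel will carry all genotypes, probed for phospho-AMPK, total AMPK and tubulin.

Luciferase over driver-only gives me the artifact. Carrier over luciferase gives me the gene's effect, which I'll test directly and report with a confidence interval. Evidence on the artifact's size is thin, so my own controls set the bar. If the carrier falls among them, the question stays open. If it clearly exceeds them, I'll confirm with neuronal CRISPR.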